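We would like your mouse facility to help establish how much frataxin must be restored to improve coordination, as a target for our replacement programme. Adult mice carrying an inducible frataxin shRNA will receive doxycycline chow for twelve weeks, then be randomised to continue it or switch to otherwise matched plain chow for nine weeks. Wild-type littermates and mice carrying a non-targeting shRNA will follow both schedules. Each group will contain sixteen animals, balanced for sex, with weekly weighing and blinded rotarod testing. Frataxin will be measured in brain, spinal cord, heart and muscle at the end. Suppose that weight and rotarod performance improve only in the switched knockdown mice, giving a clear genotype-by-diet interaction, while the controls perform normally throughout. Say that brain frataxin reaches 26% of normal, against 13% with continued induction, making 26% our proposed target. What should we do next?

Randomisation, balanced sexes and blinded testing make the improvement credible. Practice on the rotarod cannot readily explain it, because the mice kept on doxycycline practise equally, and the non-targeting animals argue against a general effect of expressing a hairpin. The difficulty lies in attributing the recovery to the rise from 13% to 26%, since switching chow both releases the knockdown and removes a drug.

The normal controls show that doxycycline is tolerated by mice with normal frataxin. Is it equally harmless when frataxin is scarce? Doxycycline can inhibit mitochondrial translation, while frataxin deficiency impairs the supply of iron-sulfur clusters to the same respiratory chain. Healthy mitochondria may have enough reserve to absorb a burden that deficient ones cannot, though laboratories have reported mixed results on this selective harm. Withdrawal would then improve weight and performance only in the knockdown mice, producing exactly the observed interaction even if the extra frataxin contributed little. No group in this design separates those explanations.

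That matters directly for the programme. If drug withdrawal accounts for much of the recovery, a therapy could reach 26% and fail to improve coordination. The other tissue measurements may show whether heart or muscle recovered more than brain, but those changes also coincide with withdrawal. More animals would not resolve this, and neither would intermediate doxycycline doses, which still move drug exposure and frataxin together. A doubling of a scarce protein could well be beneficial, but these results cannot say how much of the benefit it supplied.

The 26% figure should therefore remain provisional, and the next study should restore frataxin while doxycycline continues. After twelve weeks of induction, knockdown mice should receive graded doses of an shRNA-resistant frataxin vector or an empty vector, alongside a withdrawal group for comparison. Expression should be checked across the relevant tissues, including sensory ganglia, since a brain average can conceal uneven delivery. Recovery near 26% under continued doxycycline would support the target, while a need for substantially more would argue against building the programme around it.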